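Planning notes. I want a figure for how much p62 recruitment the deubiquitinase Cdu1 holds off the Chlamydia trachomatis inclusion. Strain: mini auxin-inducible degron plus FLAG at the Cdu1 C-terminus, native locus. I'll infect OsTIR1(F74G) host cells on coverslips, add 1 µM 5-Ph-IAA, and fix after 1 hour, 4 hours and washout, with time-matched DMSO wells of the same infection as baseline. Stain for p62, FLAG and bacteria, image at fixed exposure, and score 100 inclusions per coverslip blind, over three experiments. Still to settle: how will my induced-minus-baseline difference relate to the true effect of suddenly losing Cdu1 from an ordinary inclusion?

If this figure came out wrong despite clean controls, the place I'd look is the baseline. Your DMSO wells carry the same tagged Cdu1, and FLAG staining shows that the protein is present without showing that it works. If the tag had disabled it, p62 would already be on the inclusions, and degrading it would add little.

That would take a substantial loss of activity, though, and the construct gives little reason to expect one. Cdu1 is anchored by an N-terminal membrane segment, with its catalytic domain in the host cytosol, so a small C-terminal tag leaves the anchor alone and is unlikely to block the active site. The native locus should keep expression near normal, and OsTIR1(F74G) causes very little degradation without inducer. A crippled enzyme would also be hard to miss, because ordinary inclusions carry little p62, and you would see conspicuous coats in the DMSO wells. A mild defect could escape notice, but it would only trim the difference. An untagged parental coverslip would put a number on that.

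The other possibility is that the degron attracts p62 itself, since it works by ubiquitinating a protein on the inclusion surface. That could contribute while Cdu1 is being removed, perhaps at 1 hour. However, those chains should leave with the degraded protein, so they are a poor explanation for p62 that persists or rises after FLAG has gone.

I expect your induced-minus-baseline difference to be a fair estimate of the effect of suddenly losing Cdu1, at most modestly low because of residual protein or slight tag impairment. Use the 4-hour value as the main figure, with FLAG loss shown alongside, and treat 1 hour as the onset, when recruitment may still be incomplete. After washout, p62 should fall as newly made Cdu1 returns, probably with a lag.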